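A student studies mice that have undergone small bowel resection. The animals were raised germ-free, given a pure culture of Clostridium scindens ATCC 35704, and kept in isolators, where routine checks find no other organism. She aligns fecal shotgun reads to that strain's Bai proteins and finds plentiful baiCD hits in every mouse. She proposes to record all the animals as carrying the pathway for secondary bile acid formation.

She should record them as carriers, using baiCD as planned.

**1. When would this reading be unsafe?**

It would be unsafe in a mixed, disturbed community, such as stool from short bowel patients. There baiA, baiB, baiCD, baiF and baiH may all register without meaningful production, probably because nonproducers contribute homologs. Such samples are judged on baiE, with baiG and baiI as optional support, and need diverse references rather than looser matching.

**2. What makes it safe in these mice?**

They contain a single strain, which is a known producer. No other bacterium is present to supply misleading homologs, and no divergent carrier can escape her reference. Resection does not itself create false matches. Her baiCD reads therefore indicate the organism that carries the operon.

**3. How should she finish the work?**

She should apply her usual alignment filters, divide each baiCD count by the library size in millions, and report carriage for each animal. If she also wants to know how much deoxycholic acid is actually formed, she must measure it, because DNA establishes only capacity.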